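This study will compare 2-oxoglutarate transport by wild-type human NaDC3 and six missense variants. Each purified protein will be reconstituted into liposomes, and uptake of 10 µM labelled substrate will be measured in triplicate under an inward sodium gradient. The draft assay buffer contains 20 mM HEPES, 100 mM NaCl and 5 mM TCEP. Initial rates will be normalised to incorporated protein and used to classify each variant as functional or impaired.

The reductant in this buffer is a tricarboxylate, present in 500-fold excess over a dicarboxylate substrate. Despite its bulk, TCEP may offer the site two suitably spaced carboxylates. At 5 mM it could push even wild-type uptake to background, making classification meaningless. We will therefore presume that it inhibits, along with any other millimolar additive bearing several acidic groups, until shown otherwise.

Before comparing variants, we will measure wild-type initial rates at 0, 0.1, 0.5, 2 and 5 mM neutralised TCEP. A further arm with 5 mM β-mercaptoethanol will distinguish redox effects from effects peculiar to TCEP. Final pH, sodium and potassium will be held constant, and matched protein-free counts will be subtracted.

The main comparison will omit reductant if it proves unnecessary. Otherwise it will use β-mercaptoethanol or no more than 0.5 mM TCEP, provided the rate is unchanged. That ceiling rests on a single bacterial protein, so we will recheck any apparently impaired variant without TCEP. Inhibition will be described as competitive only if additional substrate relieves it at verified pH.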